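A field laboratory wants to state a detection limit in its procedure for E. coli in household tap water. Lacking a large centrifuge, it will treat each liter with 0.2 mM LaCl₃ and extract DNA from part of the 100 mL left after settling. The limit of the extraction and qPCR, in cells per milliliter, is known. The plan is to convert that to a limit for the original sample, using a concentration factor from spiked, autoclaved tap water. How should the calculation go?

The concentration factor will come from autoclaved water, although household samples won't be autoclaved. To see why that matters, let F and S be the concentrations in floc and supernatant. The phases contain 100F and 900S cells, so the captured share is p = 100F / (100F + 900S). Ignoring losses, the starting concentration is that total divided by 1,000 mL, making enrichment 10p. An assay limit L therefore becomes, at best, L / (10p).

Autoclaved water can give p above 0.6 while untreated water gives about 0.1, so the stated limit could be sixfold too optimistic.

Measure p in non-autoclaved water spiked at 10⁶ CFU per liter, in duplicate, with and without 20 mM sodium bicarbonate added before the lanthanum. Mix for 20 minutes, settle for an hour, separate the phases, homogenize the floc and assay both.

Is bicarbonate certain to work? No. It can bring E. coli to about 0.8 or higher, but other supplies may behave differently, and low counts are less predictable. Skip it if p already exceeds 0.6, adopt it if it clearly lifts p from near 0.1, and confirm the resulting limit with dilute spikes before publishing it.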